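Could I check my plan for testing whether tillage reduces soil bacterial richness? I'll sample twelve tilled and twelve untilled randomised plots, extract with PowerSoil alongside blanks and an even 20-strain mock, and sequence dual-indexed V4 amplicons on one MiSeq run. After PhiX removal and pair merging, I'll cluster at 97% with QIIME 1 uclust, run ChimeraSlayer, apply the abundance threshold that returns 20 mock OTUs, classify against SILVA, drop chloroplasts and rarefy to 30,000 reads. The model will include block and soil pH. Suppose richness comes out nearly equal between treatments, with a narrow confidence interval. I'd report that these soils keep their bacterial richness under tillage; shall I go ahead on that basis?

It helps to compare abundances in the mock with those in soil. Each mock strain makes up about 5% of its community, or roughly 1,500 reads in 30,000. Soil holds thousands of OTUs, most at around 0.01% or less, which means three reads or fewer at that depth.

Your threshold has to remove the mock's most abundant artefacts. With such abundant parents, surviving chimeras and uclust's split clusters could plausibly reach roughly 0.05–0.5%, equivalent to 15–150 reads. A cutoff there costs the mock nothing, because it has no rare members, but would remove most real soil OTUs. For illustration, a 0.1% cutoff per sample allows at most 1,000 OTUs, and uneven soil might retain only one or two hundred. Tillage could eliminate many rare taxa while leaving that count unchanged. Filtering on pooled abundance has a similar weakness, since the survivors tend to occur in every plot. Either way, the filter itself could produce both the near equality and the narrow interval.

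The other risks look smaller. Reagent contamination should be minor beside the DNA yield from soil, and you have blanks. Dual indexing limits read misassignment, while a single run avoids differences between runs. Rarefying to 30,000 reads won't capture every taxon, but it supports a comparison at equal effort. Simply dropping the threshold would not be enough, though, because uclust's spurious OTUs would then inflate richness.

I'm fairly sure the plan risks hiding a real loss, so I wouldn't report retained richness on that basis. Make two changes. First, replace uclust and the mock-tuned cutoff with error-model denoising, such as DADA2 with pooled samples and chimera removal, using the mock only as a quality check. Second, if the treatments still match, report similar detectable richness at 30,000 reads, since losses among rarer taxa would remain unseen.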